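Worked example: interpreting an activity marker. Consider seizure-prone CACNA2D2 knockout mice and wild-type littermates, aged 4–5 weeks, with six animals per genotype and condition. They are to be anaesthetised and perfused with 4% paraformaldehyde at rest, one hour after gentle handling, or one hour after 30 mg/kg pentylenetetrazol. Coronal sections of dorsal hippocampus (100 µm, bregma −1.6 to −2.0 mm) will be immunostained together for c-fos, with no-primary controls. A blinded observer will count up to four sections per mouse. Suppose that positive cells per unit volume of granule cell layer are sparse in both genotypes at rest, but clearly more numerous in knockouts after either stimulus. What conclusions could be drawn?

Your one-hour interval suits c-fos protein induction, and the resting groups let you separate an evoked response from a standing elevation. I did consider whether smaller knockout brains, with more tightly packed granule cells or different antibody penetration through 100 µm sections, could inflate the counts. However, you normalise to layer volume and stain everything together, and modest residual differences are unlikely to turn equal responses into a clear excess.

The more relevant question is what drives the labelled cells. Handling, or a pentylenetetrazol dose usually below the threshold for generalised convulsions in wild types, may provoke seizures in these knockouts, and a seizure that recruits the dentate can label much of the granule layer. That could account for much of the difference, but it would still be real activation, so it limits the explanation rather than undermining the finding. Recording behaviour during that hour would help, although excluding nonconvulsive seizures requires EEG. Injection also involves handling, so the drug group's excess need not reflect drug sensitivity specifically.

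You could conclude that knockouts recruit more dorsal dentate granule layer cells than wild types after either challenge, even one as mild as handling, with no evident elevation at rest. This fits an increased susceptibility to stimulus-evoked network activation. It does not establish that granule cells are intrinsically hyperexcitable or that seizures begin in the dentate, and sparse resting labelling leaves subtle baseline differences open. A specific claim about pentylenetetrazol sensitivity would need a vehicle-injected comparison.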